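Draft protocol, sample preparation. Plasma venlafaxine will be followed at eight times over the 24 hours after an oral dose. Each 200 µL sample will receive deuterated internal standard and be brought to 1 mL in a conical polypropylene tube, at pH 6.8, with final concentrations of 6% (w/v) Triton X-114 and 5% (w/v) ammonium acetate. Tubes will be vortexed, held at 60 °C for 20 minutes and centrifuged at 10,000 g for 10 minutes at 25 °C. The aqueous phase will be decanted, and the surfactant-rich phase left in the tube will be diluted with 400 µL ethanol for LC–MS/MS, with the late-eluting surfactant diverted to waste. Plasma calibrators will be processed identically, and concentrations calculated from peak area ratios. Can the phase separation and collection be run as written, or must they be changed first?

Decanting works only if the surfactant-rich phase lies at the bottom and stays there. Triton X-114 has a typical density near 1.05 g/mL, so its hydrated droplets have only a small margin over water, and a dense salt solution can float them. Ammonium acetate adds little density, however. At 5% I would expect about 1.01 g/mL, with only a small addition from plasma diluted fivefold. The droplets should sink, and ten minutes at 10,000 g should collect them.

Could they redissolve during the spin? The usual cloud point is about 23 °C, which is close to the centrifuge setting. But this much acetate salt should lower it, and the tubes arrive warm from 60 °C. Once compacted, the layer also has little interface through which to remix. Each tube contains 60 mg of surfactant, enough for a visible, viscous layer in the cone. Chilling might stiffen it, but would also take it below the cloud point, so I see no reason to add that step.

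Venlafaxine is mostly protonated at pH 6.8, so some may remain in the water. Its deuterated standard has essentially the same charge and partitioning and is present before separation, so incomplete extraction and small pouring losses should cancel in the ratio. They could cost sensitivity, but nothing given shows that sensitivity is limiting. Some plasma protein may aggregate at 60 °C and settle with the surfactant, yet venlafaxine is only weakly protein bound, should tolerate that brief heating, and gets the same treatment in the calibrators. Ethanol then thins the collected phase, while diversion keeps most of the surfactant out of the source.

I am fairly confident that the surfactant-rich phase will be the lower one and will remain on decanting. I would run the separation and collection as written.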